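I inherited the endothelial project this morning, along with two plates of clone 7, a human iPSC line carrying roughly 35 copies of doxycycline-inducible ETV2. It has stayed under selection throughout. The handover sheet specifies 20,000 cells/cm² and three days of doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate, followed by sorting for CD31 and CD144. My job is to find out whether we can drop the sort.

The medium may be why we need to sort. That recipe can leave about two thirds of cells unconverted, and the Advanced formulation includes insulin, which works against purity. I'll use ordinary DMEM/F12 with 1 µg/mL doxycycline and nothing else for the three days. Because the population will shrink, I'll seed 200,000 cells/cm² the day before to start almost confluent. Expansion can wait until I replate in endothelial medium. Labs disagree about this effect, so I'll run the old medium alongside at equal density and compare double-positive fractions.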